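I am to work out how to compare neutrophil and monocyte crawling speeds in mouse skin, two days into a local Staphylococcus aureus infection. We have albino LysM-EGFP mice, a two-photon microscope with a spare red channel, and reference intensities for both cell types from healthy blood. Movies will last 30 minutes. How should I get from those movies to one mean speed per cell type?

Laser heating of melanin is the first thing people warn about in skin, but these mice are albino.

What gives me pause is assigning the tracks. Using the reference intensities would mean exporting a one-marker definition to a new tissue and a new state. Such definitions exclude only the alternatives present when they were drawn up. I think of purchased mice whose resident staphylococci share an inoculated strain's sequence type: the typing reads too few genes to distinguish them, and residents get counted as the newcomer.

My equivalent would be activated monocytes bright enough to pass for neutrophils, or perhaps young neutrophils dim enough for the reverse. Mixing the tracks could hide a real difference in speed.

I know that bright neutrophils and intermediate monocytes converge in this reporter line during established splenic Listeria infection. For staphylococci in skin that is only a suspicion, so I'll start with flow cytometry at my own site, dose and time, alongside uninfected controls at identical settings. Among CD11b-positive cells, I'll compare EGFP in Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. If they remain well separated, I can calibrate brightness for the movies. If they overlap substantially, I'll use the red channel for an independent subset label, and report any tracks identified by green alone as one myelomonocytic pool.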